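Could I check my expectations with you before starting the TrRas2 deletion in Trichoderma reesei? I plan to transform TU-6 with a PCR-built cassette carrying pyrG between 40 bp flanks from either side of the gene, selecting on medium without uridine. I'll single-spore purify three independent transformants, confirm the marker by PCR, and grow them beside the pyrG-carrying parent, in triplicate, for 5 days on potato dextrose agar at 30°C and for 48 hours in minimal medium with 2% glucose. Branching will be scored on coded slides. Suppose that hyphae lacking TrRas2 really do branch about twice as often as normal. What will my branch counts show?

At first sight, you should count twice as many branches in the transformants as in the parent. That assumes the cassette has replaced TrRas2, though, and the 40 bp flanks make me doubt it. They work in budding yeast, but TU-6 has intact non-homologous end joining and inserts incoming DNA mostly at other sites. Even flanks of around 1 kb often give only a minority of correct replacements, and with 40 bp they should be very rare.

Would your checks reveal that? A cassette inserted elsewhere still allows growth without uridine and gives a positive marker PCR. Single-spore purification would simply give you a pure strain with TrRas2 intact.

I'd use 1–1.5 kb flanks, ideally in a tku70-deficient host with a matched control, and confirm both junctions and loss of the coding sequence before scoring.

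As planned, all three transformants will very probably retain TrRas2 and branch about as often as the parent, even though a true deletion would double branching.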